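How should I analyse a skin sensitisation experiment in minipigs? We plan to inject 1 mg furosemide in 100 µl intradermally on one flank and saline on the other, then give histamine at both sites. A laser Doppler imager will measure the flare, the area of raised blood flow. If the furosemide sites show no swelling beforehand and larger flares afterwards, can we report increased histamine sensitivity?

**Best answer:** Comparing the two challenged sites is standard, but it credits histamine with any flare the pretreatment makes. In healthy human forearm skin, that furosemide dose roughly doubles the flare from saline, without itch or swelling. Labs differ on this, and it isn't established in pigs. If pigs respond similarly, you could report sensitisation where there is none, so check first.

1. In a few animals, inject 100 µl of drug and 100 µl of 0.9% saline on opposite flanks, without histamine. Note swelling and scratching separately.
2. Scan 25 cm² beforehand and every minute for ten minutes afterwards.
3. Measure the contiguous area around each injection that exceeds the site's baseline pixel mean plus two standard deviations.
4. Subtract saline from drug within each animal, adding animals if the answer is unclear.

If the flares match closely, with no swelling or scratching, keep your design. Otherwise, first try both solutions with and without histamine, plus a pH-matched vehicle site. Calculate (drug with histamine − saline with histamine) − (drug alone − saline alone). A clearly positive result suggests sensitisation. One near zero cannot exclude it, because overlapping flares need not add.

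**Comment:** Do we actually know what makes it do that in people?

**Reply:** The cause is unsettled. The drug might trigger a local nerve reflex, or the alkaline solution might irritate skin or widen vessels. Either would confuse your comparison, so run the histamine-free scans first.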